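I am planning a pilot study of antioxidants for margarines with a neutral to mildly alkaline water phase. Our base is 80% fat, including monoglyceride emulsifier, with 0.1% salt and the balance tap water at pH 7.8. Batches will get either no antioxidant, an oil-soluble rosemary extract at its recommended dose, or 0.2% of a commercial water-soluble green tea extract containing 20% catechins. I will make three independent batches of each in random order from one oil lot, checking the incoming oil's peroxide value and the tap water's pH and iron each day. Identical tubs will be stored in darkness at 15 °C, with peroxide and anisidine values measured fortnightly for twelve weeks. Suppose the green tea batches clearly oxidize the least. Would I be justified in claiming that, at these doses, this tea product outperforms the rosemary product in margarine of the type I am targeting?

With one oil lot, randomized independent batches and identical dark storage, a clear difference would be hard to blame on handling. Your iron checks cover a variable catalyst, and measuring anisidine alongside peroxide keeps you from mistaking peroxide breakdown for protection. The products contain different amounts of active material, but that is acceptable because you are comparing them at stated doses.

Your claim also specifies a neutral to mildly alkaline water phase, and you measure pH only before anything is dissolved in the water. Since water makes up about a fifth of the margarine, 0.2% tea extract becomes roughly a 1% solution there. Catechins account for two of those ten grams per liter. What are the other eight? They may be mostly a neutral material such as maltodextrin, but they may include tea's own organic acids or added citric acid. Tap water usually has only a few millimoles of bicarbonate per liter, so even a few percent of acid in the powder could pull the pH well below seven. The rosemary extract, staying in the oil, would do little to it.

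That shift could decide the ranking. Catechins are fairly stable in mild acid, whereas near pH 7.8 they oxidize readily, generating hydrogen peroxide that can feed iron-driven oxidation. The tea could therefore win because it had made its own batches acidic. All three replicates would agree, and your daily water readings would look perfect, yet the advantage might shrink or reverse in a margarine that actually stayed in your target range.

I cannot tell how acidic this powder is, but as planned you could claim only that it won in this particular recipe. To support the claim you want, measure each complete water phase after adding the extract and bring it to 7.8 if necessary, just before emulsifying. Then check the pH of water separated from spare tubs during storage, since it can drift. If it stays in range and the tea still wins, your claim is justified at pilot scale.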